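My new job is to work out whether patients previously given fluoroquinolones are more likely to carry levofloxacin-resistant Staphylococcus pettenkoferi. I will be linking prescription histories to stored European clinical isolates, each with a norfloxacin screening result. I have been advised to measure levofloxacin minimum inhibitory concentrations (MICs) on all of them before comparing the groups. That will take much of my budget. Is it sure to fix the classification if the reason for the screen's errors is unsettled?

Yes, direct MIC testing catches the resistance this screen misses, and I do not need to settle the cause first. In this species, levofloxacin-resistant isolates can give norfloxacin zones well above the 17 mm cutoff. Using the existing results would put any such patients in my nonresistant group and could distort the association.

Perhaps the normally large zones, around 36 mm, can shrink a long way and still pass. Perhaps norfloxacin responds poorly to particular mutations or to lower-level resistance. Both are weaknesses of the stand-in test, and I bypass both by measuring inhibition by levofloxacin itself.

I could spend less by retesting only suspiciously small passes, but that selection is not validated. Under the second explanation, a resistant isolate's zone might hardly shrink at all.

So I will budget for one broth microdilution MIC per isolate, with gradient strips to recheck those that pass the screen but test resistant. I will define resistance as an MIC above 1 mg/L in both patient groups and run the comparison on that variable.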